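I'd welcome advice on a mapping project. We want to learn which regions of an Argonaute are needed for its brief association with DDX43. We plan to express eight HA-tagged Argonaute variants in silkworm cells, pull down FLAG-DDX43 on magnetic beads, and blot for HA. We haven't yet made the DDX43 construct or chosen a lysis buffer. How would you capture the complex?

You will be scoring loss of binding in a complex that comes apart as part of its normal job. Such complexes can keep dissociating in a lysate, so it helps to halt the cycle. But halting it by mutation changes the protein before the complex ever forms, and may damage the contact you want to study.

Either problem would weaken your intact-Argonaute reference, making variants with modest defects look like complete nonbinders. The obvious mutation, the motif II E→Q that traps Vasa, is a poor choice here. In DDX43 it holds RNA when ATP is present but retrieves less Argonaute than wild type.

Make full-length wild-type bait and intervene only when you break the cells. Use 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, with no magnesium or ATP. Check that the beads tolerate the reductant. Bind for one hour at 4°C and wash three times in the same buffer. Chelation improves recovery for DDX43, probably by denying hydrolysis its magnesium, though I can't promise how much.

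Before running the panel, test intact Argonaute in that buffer, in one with 5 mM magnesium acetate replacing EDTA, and in magnesium plus ATP or AMP-PNP. Whether nucleotide helps or hinders depends on the partner. Take whichever gives the highest HA-to-bait ratio above the negative control, and use it for all eight variants.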